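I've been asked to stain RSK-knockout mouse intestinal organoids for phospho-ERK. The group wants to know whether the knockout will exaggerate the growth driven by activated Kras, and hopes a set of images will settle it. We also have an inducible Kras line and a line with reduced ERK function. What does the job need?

A quick "brighter, so more growth" could have the wrong sign. Worms lacking rskn-1 gain phospho-ERK in the gonad loop, yet Ras-driven small oocytes are suppressed at 25 °C and weak-ERK oocytes enlarge at 20 °C. Perhaps RSKN-1 both damps ERK and carries its output. Nor can I guess from gene function, as the disagreement over worm lip-1 reminds me.

Organoids could go either way. I'll score crypts and villus-like regions separately, knock out RSK in both lines, and compare growth with the single mutants under mild and strong conditions. Those combinations will decide my growth prediction.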